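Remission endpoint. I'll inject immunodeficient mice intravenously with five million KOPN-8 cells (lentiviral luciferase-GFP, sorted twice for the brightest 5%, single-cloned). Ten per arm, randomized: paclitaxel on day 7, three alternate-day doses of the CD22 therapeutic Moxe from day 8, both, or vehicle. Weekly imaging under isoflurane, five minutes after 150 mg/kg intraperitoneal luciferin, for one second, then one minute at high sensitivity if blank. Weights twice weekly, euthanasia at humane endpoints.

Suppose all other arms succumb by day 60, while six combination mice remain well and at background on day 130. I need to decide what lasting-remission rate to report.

Let's ask how a relapsing survivor might differ from the visibly leukemic mice that tell us our imaging works. Its cells would be fewer, perhaps buried in marrow, and would have had months to silence the reporter. Those errors wouldn't cancel between arms, because they all favor calling remission, so we need to size them up.

First we have faintness. Bone and tissue absorb light, and five minutes after intraperitoneal luciferin is probably before peak signal. But the early timing costs perhaps twofold, while our follow-up exposure is sixty times longer and at higher sensitivity. We could miss a tiny deposit on one visit, but a growing one should cross the detection limit on later weekly scans.

Next we have reporter loss. We started with a single, brightly expressing clone, so there should be little unlabeled population waiting to take over. Neither paclitaxel nor CD22 targeting selects against luciferase. Silencing remains possible, but essentially all the regrowing cells in a mouse would have to be dark.

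We also have a check that needs no light. Dosing ends on day 12, leaving 118 untreated days, and every comparison mouse has succumbed by day 60. At a rough doubling time of two to three days, even one cell could reach a billion in 60 to 90 days. Dark leukemia would still cause weight loss, paralysis or other illness. To fool us, a relapse would need to be both invisible and unusually slow, which is unlikely in one mouse, let alone six.

We should report lasting remission in six of ten combination mice, or 60% (exact 95% interval about 26 to 88%), versus zero of ten in each other arm. We define that as clinically well with background bioluminescence through day 130, which doesn't require claiming that every dormant cell is gone.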